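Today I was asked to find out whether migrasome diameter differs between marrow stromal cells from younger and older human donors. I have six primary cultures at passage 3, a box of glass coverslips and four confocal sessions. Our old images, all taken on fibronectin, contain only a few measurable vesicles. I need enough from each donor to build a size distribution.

Those distributions depend on yield, so I must settle the coating first. My instinct is to encourage crawling with fibronectin, but these cells also form migrasomes by pulling in their edges without going anywhere. Poly-L-lysine should give me more per cell, probably through firmer anchorage. I will use 5 µg/cm² and fix at 24 hours. Since support for this is slim, I will first compare median counts against fibronectin in three independent runs. Then every donor gets the winning surface, and I will report the diameters as specific to it.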